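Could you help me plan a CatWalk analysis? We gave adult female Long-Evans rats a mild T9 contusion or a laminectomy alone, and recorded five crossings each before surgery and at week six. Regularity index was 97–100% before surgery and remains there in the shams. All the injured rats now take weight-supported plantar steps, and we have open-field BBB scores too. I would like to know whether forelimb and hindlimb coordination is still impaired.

Make regularity index your primary outcome, and compare the injured rats with their concurrent shams at week six. That choice becomes a problem when healthy animals already step irregularly, as A/J mice do, because a mild injury may then add little and paw-support measures may serve better. Your uninjured rats score 97–100%, so nothing in their baseline would conceal a loss of step order. The standard analysis fits.

1. Select runs without knowing each animal's group. Keep uninterrupted crossings at a reasonably steady pace, and require at least three per rat.
2. Check the automatic paw labels against the video, and correct any belly or tail contacts counted as steps. You have already confirmed plantar stepping, which the analysis requires.
3. Compute the index for each run as 100 × (normal step sequences × 4) / total paw placements. Average the runs so that each rat contributes one value per session.
4. Run a two-sided comparison between the groups. Scores tend to bunch near 100%, so a permutation or rank-based test is reasonable. Plot every animal, and give the size of the difference with a confidence interval.
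5. Compare crossing speeds, and check whether any group difference survives adjustment for speed.
6. Set the findings beside the BBB scores, paying particular attention to the observers' coordination ratings. Look at the videos again if the two disagree.

If the injured rats score below the shams, report a persistent deficit in interlimb coordination. If they match the shams with a narrow interval, report that step order on the walkway is normal at six weeks. Keep that claim to step order, since other aspects of locomotion can remain affected. The recordings you already have are all that this analysis requires.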